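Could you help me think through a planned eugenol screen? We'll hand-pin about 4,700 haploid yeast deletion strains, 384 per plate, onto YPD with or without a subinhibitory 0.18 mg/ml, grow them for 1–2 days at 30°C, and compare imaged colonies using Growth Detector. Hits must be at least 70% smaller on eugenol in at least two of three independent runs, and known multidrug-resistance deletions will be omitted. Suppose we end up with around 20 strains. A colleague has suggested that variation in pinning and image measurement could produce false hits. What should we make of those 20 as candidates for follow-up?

Your colleague is right that pinning and imaging errors won't cancel between plates, since each colony gets its own inoculum. The question is how often they would mimic a 70% reduction in the same strain twice. Ordinary variation is much smaller than that, so it would usually take a nearly failed transfer. As a rough illustration, if 1% of strains falsely passed in each run, you would expect one or two false hits among 4,700 under your rule. Explaining all 20 would require nearly 4% per run, which should be obvious as scattered gaps on the control plates too.

Errors that recur at the same position would escape that arithmetic. However, a bent pin, a weak source colony or an edge position should affect both treated and untreated plates, and so largely cancel. The exceptions would be consistently pinning eugenol plates second without reloading, or taking ratios from barely growing controls. These might account for an occasional strain, and the images will show whether hits share a position or have tiny control colonies.

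The other difference is that eugenol plates may support slightly less growth overall, or contain solvent that plain YPD lacks. At a subinhibitory dose and the small solvent volume needed, neither is likely to produce a 70% deficit in selected strains. Matching the solvent and normalising to each plate's median covers this.

I would treat the 20 as credible eugenol-sensitive candidates, most of which should survive retesting. Confirm them with serial-dilution spots or growth curves against the parent strain, then use complementation or fresh deletions for those you pursue. The strict cutoff will miss milder sensitivities, and omitting known multidrug-resistance genes enriches for specificity without proving it, but this is a sound shortlist for follow-up.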